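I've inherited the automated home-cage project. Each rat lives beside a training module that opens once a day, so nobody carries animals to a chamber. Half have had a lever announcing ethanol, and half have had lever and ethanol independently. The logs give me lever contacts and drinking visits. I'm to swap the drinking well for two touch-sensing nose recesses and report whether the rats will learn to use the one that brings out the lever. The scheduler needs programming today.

My instinct is to program one session, since extinction will wear the cue down. But this is still an ethanol cue supporting an unfamiliar response. Preference might appear on days two and three, or only on four, so I'll program four daily sessions without ethanol.

Could a short preview of the recesses save those days? I can't count on it. First tests can be blank after brief habituation, and exploration is only a candidate explanation. The rats might simply learn slowly.

Each session will last 30 minutes from the first active poke, or end at 60 without one. The first three active pokes each earn 2.5 seconds of lever, followed by variable-ratio 2.

My estimate is (active − inactive) in paired rats minus (active − inactive) in controls. I'll fit group, recess and day together, fixing corrected comparisons beforehand. I also need to identify sign-trackers from the contact logs and compare them with the other paired rats, since they may carry the whole effect.

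The delay comes from one laboratory, and others commonly see food cues work in a single session with no mention of habituation. I'll plot both recesses daily to learn what our modules do.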